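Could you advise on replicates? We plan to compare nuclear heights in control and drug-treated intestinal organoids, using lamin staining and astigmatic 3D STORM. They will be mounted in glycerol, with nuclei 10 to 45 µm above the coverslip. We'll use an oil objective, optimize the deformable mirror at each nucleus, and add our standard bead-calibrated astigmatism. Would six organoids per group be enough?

Before counting organoids, notice that you'll read position from image shape at many depths, with settings chosen at one. When light crosses a mismatched medium, aberration accumulates with distance. A corrector removes only part, and the remainder can weaken the very shape change being measured.

Your signal is spot ellipticity, and the remainder is higher-order spherical aberration. In brain slices it rounds the spots even in glycerol, and I suspect it will in organoids. Deep nuclei would then look flattened within each plane, and planes might not join. If treatment shifts nuclei deeper, that could pass for a change in shape, however many replicates you collect.

Plan to increase astigmatism with depth. Record the curve of width difference against z near the coverslip. Simulate the point spread function across your depth range, subtracting only the modes your mirror corrects, and tabulate the amplitudes that reproduce that curve. Then take known stage steps in a deep nucleus, with both the standard and tabulated settings. Allowing for focal shift, undersized z shifts with the standard setting would support my suspicion, while the tabulated one should give matching shifts. Once it does, estimate your replicate number from a pilot acquired that way.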